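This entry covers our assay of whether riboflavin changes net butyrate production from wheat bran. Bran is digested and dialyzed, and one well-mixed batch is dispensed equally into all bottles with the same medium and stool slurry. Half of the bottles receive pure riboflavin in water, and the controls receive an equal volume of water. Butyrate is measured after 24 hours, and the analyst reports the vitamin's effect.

1. Note that both groups share one digest. Acids that survive dialysis distort endpoint comparisons when treatments bring in different amounts, as food and water can. Here any carryover is equal and cancels, and riboflavin adds no butyrate.
2. Subtract the mean control endpoint from the mean riboflavin endpoint. Because the groups start alike, this equals their difference in net production, and no baseline correction is needed.
3. Report that difference with a confidence interval from the replicate bottles, so readers can judge its precision.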